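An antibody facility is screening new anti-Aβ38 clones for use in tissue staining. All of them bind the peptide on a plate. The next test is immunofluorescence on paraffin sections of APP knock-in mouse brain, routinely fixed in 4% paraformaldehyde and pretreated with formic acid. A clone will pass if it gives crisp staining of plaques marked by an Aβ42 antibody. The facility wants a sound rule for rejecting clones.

The rule follows from how a signal is made. Aβ38 must be present, remain in place through processing and then bind the antibody. A blank or hazy plaque counts against a clone only if the first two conditions hold.

In knock-in mice, paraformaldehyde (PFA) followed by formic acid can leave Aβ38 smeared or undetectable, even though human plaques tolerate such treatment. A good clone could therefore fail. Aβ42 staining changes little, so a bright counterstain cannot certify the section. Swapping to citrate autoclaving does not solve this, because haze persists and Aβ42 is poorly exposed in NL-G-F tissue.

The variable to change is therefore fixation. Bouin's fluid gives solid plaques, and using both halves of one brain holds the biology constant. This leads to the following procedure.

1. Combine 15 parts saturated aqueous picric acid, 5 parts 37% formaldehyde and 1 part glacial acetic acid. Keep picric acid wet, as it is explosive when dry.
2. Perfuse a few mice with PBS. Immediately place one hemisphere in Bouin's and its partner in PFA for a day, starting with twenty tissue volumes at room temperature.
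3. Allow one hour each in 70%, 80% and 90% ethanol, three baths of absolute ethanol and three of xylene. Embed and section at about 6 µm.
4. Dewax, then retrieve for four minutes in 98% formic acid.
5. Pair each clone with the Aβ42 antibody, and include an established Aβ38 antibody as a control. Outline plaques with an N-terminal Aβ stain.
6. Verify dense cores with thioflavin S on adjacent sections that receive no formic acid.
7. Photograph both hemispheres with unchanged settings.

Reject a clone for poor staining only when it also fails on Bouin's tissue in which the control antibody works. The mechanism is unsettled and the evidence is qualitative, so inspect the paired halves for every new clone.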